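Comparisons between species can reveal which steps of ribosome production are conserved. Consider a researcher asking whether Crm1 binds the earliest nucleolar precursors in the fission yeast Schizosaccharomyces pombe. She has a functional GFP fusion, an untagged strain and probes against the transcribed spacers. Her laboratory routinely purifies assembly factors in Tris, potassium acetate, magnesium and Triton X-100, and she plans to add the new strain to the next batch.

That plan risks a false negative. In budding yeast, the assembly factor buffer can leave Crm1 without any pre-rRNA, whereas a phosphate formulation recovers 35S, 27S and 20S with no Ran supplement. The evidence is slim and may not extend to fission yeast, so she should divide one extract between the two complete buffers.

The alternative contains 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, plus protease and RNase inhibitors. Cleared extract (15 A260 units in 250 µl) receives 500 µl of buffer and NP-40 to 0.2%. After two hours at 4°C with 25 µl of anti-GFP beads, four washes follow in the same buffer and detergent. One fifth is blotted for bait, and the remainder supplies RNA.

Pre-40S and pre-60S cargoes serve as internal controls. Unless they are enriched over the untagged strain, a missing early precursor means nothing. Recovery in EDTA does not establish that particles are intact, so gradients still require magnesium.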